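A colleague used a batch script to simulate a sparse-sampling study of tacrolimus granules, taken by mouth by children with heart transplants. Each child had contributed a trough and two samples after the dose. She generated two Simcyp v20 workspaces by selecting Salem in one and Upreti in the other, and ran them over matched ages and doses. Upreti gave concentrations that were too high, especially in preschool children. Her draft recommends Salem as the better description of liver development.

That recommendation could blame the liver for an error arising in the intestine. Scripted runs inherit the workspace defaults, which give Salem a gut that matures and Upreti a gut with no ontogeny. Only about a fifth of absorbed tacrolimus escapes the gut wall, so understating activity there can roughly double predicted exposure.

I would ask her to expand the batch to six workspaces. Each liver function should be saved with a maturing, a flat and an Upreti intestinal curve, the last made by duplicating the hepatic values. CYP3A5 ontogeny should stay constant. She should then inspect abundance in both organs, Fg and clearance by age to see that the settings took effect.

Given the sparse samples, she should read each predicted peak at the observed peak time. For peaks and troughs separately, she can compute 10^mean(|log10(predicted/observed)|) and regress the individual ratios on age, favouring small errors without a trend. A liver ranking that changes with the gut setting leaves hepatic maturation undetermined.

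Extending Upreti to the intestine may remove much of the excess, but it can leave troughs too low. The evidence is limited and reports disagree, so her own samples must test it.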